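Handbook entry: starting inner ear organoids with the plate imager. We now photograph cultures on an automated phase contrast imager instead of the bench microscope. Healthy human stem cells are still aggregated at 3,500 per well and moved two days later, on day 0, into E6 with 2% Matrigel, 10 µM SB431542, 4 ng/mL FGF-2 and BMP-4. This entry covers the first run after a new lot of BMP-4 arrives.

1. Test 0, 0.625, 1.25, 2.5, 5, 10 and 20 ng/mL, because the dose needed reportedly varies up to sixteenfold between preparations.
2. Image about ten aggregates per dose on day 3, since they may later become too dense.
3. Measure the outer epithelium at three positions each, then average by aggregate and dose to smooth out unevenness.
4. Adopt the dose nearest 36 µm (SD about 6 µm), because that thickness indicates otic induction.
5. Check by staining for otic vesicles around day 21, as other labs' results are mixed.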